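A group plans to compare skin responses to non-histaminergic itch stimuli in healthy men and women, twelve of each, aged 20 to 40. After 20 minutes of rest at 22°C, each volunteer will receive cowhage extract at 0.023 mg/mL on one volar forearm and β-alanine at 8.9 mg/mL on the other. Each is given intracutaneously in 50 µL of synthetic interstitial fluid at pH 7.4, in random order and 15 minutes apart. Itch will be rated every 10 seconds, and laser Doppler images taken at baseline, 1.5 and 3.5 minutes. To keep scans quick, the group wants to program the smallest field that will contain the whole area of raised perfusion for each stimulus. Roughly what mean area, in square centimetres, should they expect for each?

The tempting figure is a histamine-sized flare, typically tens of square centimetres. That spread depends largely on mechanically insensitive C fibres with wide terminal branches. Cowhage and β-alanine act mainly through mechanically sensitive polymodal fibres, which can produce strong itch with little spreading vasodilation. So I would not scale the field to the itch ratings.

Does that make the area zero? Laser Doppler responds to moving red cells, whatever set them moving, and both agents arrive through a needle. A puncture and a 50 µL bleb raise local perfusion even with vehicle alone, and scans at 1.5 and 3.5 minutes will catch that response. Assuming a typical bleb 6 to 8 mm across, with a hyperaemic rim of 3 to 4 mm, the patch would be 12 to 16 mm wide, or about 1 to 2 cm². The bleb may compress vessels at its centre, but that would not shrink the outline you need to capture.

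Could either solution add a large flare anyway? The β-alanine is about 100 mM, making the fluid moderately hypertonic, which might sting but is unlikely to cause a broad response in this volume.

For cowhage, I need to look harder at what my estimate assumes. The bleb calculation describes injury from the needle and fluid, and gives the whole area only if the extract triggers no axon reflex. That assumption is untested here. Calling a stimulus non-histaminergic says how it starts the itch, and does not guarantee that the flare fibres stay quiet when it is delivered into the dermis.

I could not have calculated what happens instead, and must rely on what has been found experimentally with these agents in human skin. Cowhage is nearly free of flare on spicules, but injected extract produces a large one, apparently because it reaches deeper, mechanically insensitive endings. β-alanine stays local by either route, so my small estimate holds only for that arm.

I would expect means of roughly 14 cm² for cowhage and roughly 1 cm² for β-alanine. Since the cowhage patch would average just over 4 cm across, program about 6 by 6 cm for it and 3 by 3 cm for β-alanine, centred on the punctures. The evidence is limited and the area will depend on your extract and perfusion threshold, so confirm that the first images show an unchanged margin all round before fixing those fields.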